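The gel lane without E2 is clean. That seems to prove that this carrier protein hands ubiquitin to the truncated ligase HUWE1, except that an E2 unable to carry ubiquitin can also yield product. Its presence helps, and how is unknown.

My other reading concerns gut cell layers, whose electrical resistance normally measures sealing. Live yeast raise it even when junctions are loosening, possibly just by lying on top. In both, adding versus omitting something tests all its properties at once, while I would be tempted to credit only one.

Now for my own job.

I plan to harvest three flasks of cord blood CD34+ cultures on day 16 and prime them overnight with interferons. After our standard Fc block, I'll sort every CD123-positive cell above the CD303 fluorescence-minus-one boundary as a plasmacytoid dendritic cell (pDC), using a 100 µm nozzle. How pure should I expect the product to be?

My minus-one tube is that clean lane. It loses the antibody's ability to recognise CD303, but also its ability to be caught by cells. I would collect cells of both kinds, and reanalysis would look excellent because it reads the same stain. True pDCs might even be a minority.

The analogies can't identify the contaminant, but it is known for these cultures. CD123-intermediate cells can stain nonspecifically for CD303, probably via CD64, and a standard block may change nothing.

With yeast I'd have to change the readout, whereas here I can repair it. I'll preincubate with human IgG and TruStain FcX together, starting from 2.5 µL each per 50 µL, for 15 minutes at room temperature, and leave both in during staining. This can remove almost all the intermediate signal, but IFN-γ raises CD64, so I'll confirm it on a primed aliquot before collecting only the CD123-high cells that stay CD303-positive.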